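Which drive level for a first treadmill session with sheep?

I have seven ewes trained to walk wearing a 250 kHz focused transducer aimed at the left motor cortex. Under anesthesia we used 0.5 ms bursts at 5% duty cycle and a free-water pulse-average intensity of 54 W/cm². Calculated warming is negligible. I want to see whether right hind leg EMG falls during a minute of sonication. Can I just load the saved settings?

Reusing the saved settings is the natural first move, but most of your ewes may shake their heads or lurch, which would swamp a small EMG change. Negligible warming and headgear training do not ensure tolerance. Nobody knows the cause, although the scalp meets the beam before the skull weakens it.

With skull transmission near 0.26, your setting gives 54 × 0.26, or about 14 W/cm² in situ. Before recording, try roughly ten seconds on each awake ewe. If she reacts, turn it down and repeat until she ignores it. Many will finish around 5 W/cm² in situ, which is about 19 in free water, and an occasional animal will need a tenth of the original. These estimates rest on little evidence, so let each ewe's behavior decide.

Use her final level for both on-target and off-target sessions, randomize those with no-ultrasound sessions, and film everything to exclude unrelated movement. You can still detect suppression. Look for a reversible drop of several percent in right leg amplitude that the controls lack.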